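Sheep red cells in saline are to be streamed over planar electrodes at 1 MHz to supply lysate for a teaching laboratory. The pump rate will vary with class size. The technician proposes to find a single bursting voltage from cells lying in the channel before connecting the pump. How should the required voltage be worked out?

Calibrate while pumping. Lysis depends on exposure, and in a nonuniform field exposure depends on a cell's path, so resting cells need not predict moving ones. Human red cells can even survive at rest on electrode centres in working chips. That thinly supported finding makes this a risk for sheep cells.

Hence define V(u) as the lowest voltage that, at speed u, empties the outlet within about 20 seconds while cells still enter. Stay well below 55 °C and verify haemoglobin release. Since faster flow needs more voltage, measure several speeds and use the V(u) matching each class's pump rate.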